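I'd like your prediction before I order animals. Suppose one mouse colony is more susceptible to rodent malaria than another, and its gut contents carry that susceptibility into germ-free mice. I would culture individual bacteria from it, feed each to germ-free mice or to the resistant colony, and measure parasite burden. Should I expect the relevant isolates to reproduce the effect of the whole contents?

You could get no response at all, even with active isolates in your collection. With Plasmodium yoelii, Bacteroides isolates can fail in germ-free or untreated other-vendor mice yet raise burden in susceptible Charles River mice made resistant with vancomycin. In those treated mice, a hit can restore roughly the untreated level. The isolates probably depend on other resident bacteria, though differences in dosing, engraftment or the host could also account for it.

Begin by checking whether vancomycin removes both the susceptibility and your candidates from your own affected colony. Use 0.25 g/L in the drinking water for two weeks, replaced weekly. If it does, take treated mice off the drug and give 200 µL of one isolate by gavage on eight consecutive days before challenge. Make each day's suspension from 10 mL of a 48-hour anaerobic culture, taken up in 1 mL of saline.

Run untreated and antibiotic-only colony mates alongside, confirming that the second group stays resistant. Choose your hits from that comparison, and hold off ordering other recipients until you have them.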